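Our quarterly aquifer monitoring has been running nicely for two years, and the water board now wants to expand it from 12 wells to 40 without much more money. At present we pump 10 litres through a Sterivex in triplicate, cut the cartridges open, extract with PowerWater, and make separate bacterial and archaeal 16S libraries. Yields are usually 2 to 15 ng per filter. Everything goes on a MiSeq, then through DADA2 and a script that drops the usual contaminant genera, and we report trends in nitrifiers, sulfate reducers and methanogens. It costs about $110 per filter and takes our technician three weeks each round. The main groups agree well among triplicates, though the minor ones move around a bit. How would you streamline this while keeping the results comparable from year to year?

I'd drop to one filter per well, keeping triplicates at four rotating wells. That makes 48 filters, about $5,300 per round against $4,000 now, before controls.

- Add a field blank, extraction blanks, a PCR blank and a mock community (roughly $550), sequenced with every primer set you use. At your yields, contamination could explain some minor-group variation.
- Replace the genus blacklist with blank-based screening, such as decontam, since Pseudomonas and other usual suspects also inhabit groundwater. These mainly bacterial lists also miss methanogens, which can appear in extraction blanks. Yours may well be real, but check their ASVs against the archaeal blanks before reporting further trends. Reprocess earlier data consistently.
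- Trial one 515F-Y/926R library for both domains, halving library preparation. Keep the archaeal library if methanogens become too scarce.
- Keep the volume and extraction chemistry unchanged, and freeze a spare filter per well.

Run both library methods on the original 12 wells' extracts for two rounds before switching, so method shifts aren't mistaken for trends.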